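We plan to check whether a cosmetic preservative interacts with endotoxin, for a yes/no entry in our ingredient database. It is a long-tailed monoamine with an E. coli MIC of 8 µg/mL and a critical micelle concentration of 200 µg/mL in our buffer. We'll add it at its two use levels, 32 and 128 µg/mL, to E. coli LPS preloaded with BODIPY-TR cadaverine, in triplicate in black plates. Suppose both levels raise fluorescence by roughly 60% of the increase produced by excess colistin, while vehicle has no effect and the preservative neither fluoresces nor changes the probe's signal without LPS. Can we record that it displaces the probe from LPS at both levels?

We are reading a rise in fluorescence as probe leaving LPS, since the bound probe is quenched and brightens on release. That requires the preservative to be responsible for the rise and to cause it by acting on LPS. Vehicle does nothing, the compound is not fluorescent, and it leaves free probe unchanged, so solvent effects and direct optical interference are excluded. Both levels exceed the MIC, but we have no cells in the wells, so killing is irrelevant.

Our more serious concern is detergent action. Preservative micelles could take up the probe and brighten it without touching LPS. However, even 128 µg/mL is below the 200 µg/mL critical micelle concentration measured in our buffer, and the same response appears at 32 µg/mL, about a sixth of it. The control without LPS also argues against this.

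We can push that further, because a cationic amphiphile can form mixed aggregates with anionic LPS below its own critical micelle concentration. Its tails could insert among the lipid A chains and loosen the probe's association, without competing neatly for the same phosphates. Some probe might even brighten while still near the aggregate. But this requires the preservative to bind LPS and disturb the probe's quenched, bound state. It would matter if we were claiming a binding site or an affinity, whereas our database asks only whether there is an interaction, and the answer would still be yes.

The similar responses across a fourfold range are consistent with a plateau. A monoamine need not release as much probe as polycationic colistin, and we are not converting 60% into a fraction of sites occupied.

The risk of a false positive is low, so we can go ahead as planned. With those results, we record probe displacement at both use levels, in the usual sense of this assay, and enter yes for interaction with endotoxin.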